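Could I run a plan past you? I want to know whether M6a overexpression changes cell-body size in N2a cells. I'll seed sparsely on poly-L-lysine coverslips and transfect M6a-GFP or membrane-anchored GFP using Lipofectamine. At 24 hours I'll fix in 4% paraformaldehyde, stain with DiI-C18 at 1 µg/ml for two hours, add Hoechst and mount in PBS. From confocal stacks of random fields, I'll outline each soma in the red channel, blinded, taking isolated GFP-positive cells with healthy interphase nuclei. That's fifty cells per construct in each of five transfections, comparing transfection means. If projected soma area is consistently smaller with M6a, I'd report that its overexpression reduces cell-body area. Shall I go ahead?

The measurement depends on DiI drawing a complete outline, so we can check supply and speed first. At 1 µg/ml we have roughly 1 µM dye, or about 300 trillion molecules in half a millilitre. Twenty thousand cells, each with a few billion surface lipids, offer roughly 100 trillion lipids, and we need label only a small fraction. Even allowing for aggregation, the dye is unlikely to run out.

DiI tracing in fixed tissue takes days, but that involves millimetres. With a rough diffusion coefficient of 0.1 square micrometres per second, two hours gives about 50 micrometres of spread, against a soma roughly 15 to 20 micrometres across. Bath staining also delivers dye all over the exposed surface. There is no detergent to extract it, and PBS mounting avoids solvents that could redistribute it.

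Could M6a shift the apparent boundary? It promotes filopodia and neurites, but filopodia are a fraction of a micrometre wide and should be distinguishable from the soma in confocal stacks. A 15% area loss in an 18-micrometre cell changes its diameter by roughly 1.4 micrometres, comfortably above optical resolution. Outlining in red avoids relying on the differing distributions of the two GFP constructs, while membrane-anchored GFP controls reasonably for transfection and membrane labelling.

We should also consider what else changes a footprint. Choosing isolated cells with healthy interphase nuclei limits crowding, mitotic rounding and apoptotic shrinkage, and both groups undergo the same fixation. M6a could make cells taller without reducing their volume, but that would still be a real reduction in projected area, which is what you propose to report.

I would go ahead as planned. I am fairly confident that the risk of a staining or outlining artefact is low, and a consistent decrease would support your conclusion about cell-body area.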